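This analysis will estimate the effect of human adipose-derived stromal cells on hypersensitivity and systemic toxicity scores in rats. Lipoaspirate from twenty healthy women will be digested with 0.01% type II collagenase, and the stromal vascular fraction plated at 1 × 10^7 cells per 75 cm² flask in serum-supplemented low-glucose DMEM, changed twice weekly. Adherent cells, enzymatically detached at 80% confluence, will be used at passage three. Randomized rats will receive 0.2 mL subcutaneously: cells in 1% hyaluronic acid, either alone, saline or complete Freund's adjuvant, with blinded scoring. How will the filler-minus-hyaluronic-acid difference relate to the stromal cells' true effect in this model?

Let's write down the subtraction. One group gets cells plus hyaluronic acid, and the other gets the same volume of hyaluronic acid. The injection and carrier are shared, so we are left with the effect of adding the cell preparation. The question is whether anything besides stromal cells contributes enough to matter.

We might first suspect blood-lineage cells, since the stromal vascular fraction contains plenty. However, lymphocytes and red cells don't adhere and leave with the medium changes, while granulocytes die quickly. Macrophages do attach, but they barely divide in this medium and tend to stay on the plastic at detachment. Meanwhile, the stromal cells expand at every passage. By passage three, we would expect leukocytes to be roughly a few percent at most. To change the scores, that remnant would need to provoke far more reaction per cell than the human stromal cells, which are themselves foreign to the rat. That is unlikely, and routine CD45 staining would document it.

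We should also consider culture reagents. The collagenase is diluted to insignificance over weeks of feeding and passaging. Serum protein is more relevant because it can sensitize animals, but ordinary washing at harvest removes most of it. The traces remaining with the cells would matter mainly with repeated dosing or previously sensitized rats, and neither is described.

So we should expect the filler-minus-hyaluronic-acid difference to be a fair estimate of the stromal cells' true effect in this carrier, with no substantial bias from blood cells. Cells alone versus saline tells us whether the carrier modifies that effect, and Freund's adjuvant shows whether the scoring detects a reaction. Any rat response to the cells as human material is part of the true effect in this model, although it would not directly predict the response to a patient's own cells.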